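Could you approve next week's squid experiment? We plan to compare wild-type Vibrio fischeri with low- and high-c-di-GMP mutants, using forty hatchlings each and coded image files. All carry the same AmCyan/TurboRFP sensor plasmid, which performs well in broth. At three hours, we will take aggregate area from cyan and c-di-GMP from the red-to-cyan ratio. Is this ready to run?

Your cells must manufacture the measuring device while performing the behaviour you measure, and no group is spared that job. Any disturbance will therefore pass for natural biology. Cell cycle researchers meet this with a fluorescent histone that can slow the very divisions they are timing, possibly by disturbing chromatin.

Identical plasmids won't equalise the effect, because your high mutant induces the sensor most. In squid, such a strain can form small, diffuse groups with this sensor despite forming large aggregates with GFP. Heavy expression is the probable, untested cause, and broth gives little warning. You could rank the strains backwards.

Before running, make a version of each strain carrying only constitutive GFP. Inoculate separate animals at matched doses, give these groups most of your hatchlings, and take all areas and counts from them, including zeros. Then compare area, number and compactness between versions, beginning with the high mutant. Calculate ratios wherever they agree. For any strain that fails, report that c-di-GMP could not be measured reliably in the host.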